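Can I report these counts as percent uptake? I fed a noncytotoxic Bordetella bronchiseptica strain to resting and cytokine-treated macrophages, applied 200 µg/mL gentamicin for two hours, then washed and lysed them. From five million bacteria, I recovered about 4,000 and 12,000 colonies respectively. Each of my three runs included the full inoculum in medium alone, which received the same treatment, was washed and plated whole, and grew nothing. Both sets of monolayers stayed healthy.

Yes. Use 100 × recovered colonies / input, which gives 0.08% and 0.24%, and compare the conditions across your independent runs.

Counts for this species become misleading when bacteria outside the cells survive the antibiotic and pass for internalized ones. That is a particular risk with a 30-minute exposure, which can require around 1 mg/mL. Your cell-free samples show that two hours at 200 µg/mL already kills the entire inoculum, so there is no detectable background to remove. Keep your present dose and report the percentages.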